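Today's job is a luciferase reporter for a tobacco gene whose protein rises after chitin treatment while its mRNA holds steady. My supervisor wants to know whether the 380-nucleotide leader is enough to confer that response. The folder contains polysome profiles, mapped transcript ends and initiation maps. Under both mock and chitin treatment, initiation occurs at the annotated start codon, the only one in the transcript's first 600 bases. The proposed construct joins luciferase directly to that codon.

Does this junction need engineering? It would if the leader switched between two neighbouring starts and I wanted output only from the second. In that arrangement, ribosomes scanning past the first start make reporter at rest despite a frameshift, and I would give the first a strong context plus roughly 15 nucleotides of spacer.

Here, though, the same single start is used in both conditions. There is no earlier start to serve as a decoy, and so no bypass to suppress. Changing the context would only take the reporter further from the gene I am supposed to describe.

I will build the direct fusion as proposed, with a constitutive promoter, the complete native leader and luciferase in frame at the annotated codon. An unresponsive leader in the same vector will be my control. After mock and chitin treatment, I will measure both light and reporter mRNA. If light per transcript rises with this leader and not with the control, the leader is sufficient. Some resting light is ordinary basal translation.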